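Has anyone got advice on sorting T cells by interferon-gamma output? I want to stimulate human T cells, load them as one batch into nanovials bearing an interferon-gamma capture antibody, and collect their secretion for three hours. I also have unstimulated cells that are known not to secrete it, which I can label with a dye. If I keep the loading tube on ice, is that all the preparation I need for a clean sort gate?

I wouldn't assume that cold is sufficient. A capture antibody can't distinguish its own cell's product from protein drifting past while everything is mixed. In IgG assays on cultured human B cells, nanovials with IgM-positive occupants turn up falsely IgG-positive after loading on ice, and putting free anti-IgG in with the cells cuts that signal down. The same benefit hasn't been established for interferon-gamma, but it is worth a trial before your sort.

Mix your dyed non-secretors into the stimulated cells and split the mixture between two tubes. Add soluble anti-interferon-gamma to just one, before any nanovials go in. The B cell recipe uses 25 µg/mL in the initial cell suspension, which is a working dose for anti-IgG. Load the two tubes identically on ice. Collect and rinse the nanovials on a strainer before they warm up, or the free antibody could take cytokine that you meant to capture. Your three-hour collection is fine for this cytokine.

Then compare the tubes. Adopt the blocker if the dyed cells' signal drops while the strong secretors stay bright, and draw your gate against those dyed cells.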